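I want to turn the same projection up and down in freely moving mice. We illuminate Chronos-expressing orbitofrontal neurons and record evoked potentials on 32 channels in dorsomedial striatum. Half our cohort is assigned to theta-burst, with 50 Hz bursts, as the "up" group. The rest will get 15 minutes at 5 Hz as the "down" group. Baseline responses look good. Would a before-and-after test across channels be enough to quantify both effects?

No. Both groups may end up resembling untreated mice, and pooling correlated channels can make slight drift highly significant. Your labels come from slices, whose rules hold in only some awake preparations. In this projection, expect little from either protocol, but marked depression from five minutes at 60 Hz. That expectation rests on sparse evidence, and findings elsewhere are mixed, so test it on your rig.

Add a 60 Hz arm and an arm receiving test pulses alone on the same schedule. Give everyone a 15 ms pulse every five seconds for half an hour before and after induction. On channels responsive at baseline, convert peak-to-peak amplitudes to percent of baseline, minute by minute, and average them per animal. Each effect is that arm's change minus the control change, with a confidence interval across mice. Monitor spiking and locomotion too.

Do not treat 50 Hz bursts as equivalent to sustained 60 Hz. Standard theta-burst here delivers 400 pulses against 18,000, so both dose and pattern differ. Name your groups after you have measured what happens.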